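At about 1 mM, streptozotocin selectively kills the insulin-producing cells of cultured mouse islets. At half as much again, nearly every cell dies, for reasons unknown. The general point is that a drug's advertised action holds within a window of exposure, which has to be measured.

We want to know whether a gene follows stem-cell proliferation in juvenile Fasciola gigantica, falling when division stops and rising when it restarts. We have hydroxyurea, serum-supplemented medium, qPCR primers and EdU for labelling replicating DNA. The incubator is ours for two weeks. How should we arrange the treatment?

The design relies on a drug doing one limited thing, and excess exposure can injure cells that were meant to stay functional. The cases share a pattern, with no common mechanism established.

| Islets | Flukes |
|---|---|
| Selective killing is intended | A temporary pause is intended |
| Bystanders must survive | Stem cells must restart |
| Count each cell type | Count labelled nuclei after washout |

Overshooting could prevent rebound and disqualify a true stem-cell gene.

In juvenile F. hepatica, seven days at 25 mM cannot be considered reversible. Growth resumes within three days of washout, but labelled nuclei stay scarce, so stem-cell transcripts should remain low. For F. gigantica this is only a suspicion. Try lower doses and shorter exposures, replacing the drug daily. Give 24-hour EdU pulses at the end of treatment and of washout, alongside age-matched controls. Require transcript rebound only under a regimen that lets labelling return.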